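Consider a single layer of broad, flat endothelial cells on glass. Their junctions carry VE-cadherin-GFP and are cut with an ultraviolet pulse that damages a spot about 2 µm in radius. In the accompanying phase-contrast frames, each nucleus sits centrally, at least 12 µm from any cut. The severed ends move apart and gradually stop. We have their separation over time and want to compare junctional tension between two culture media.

Measure the initial speed at which the ends separate, because it is proportional to the tension released.

This requires the motion to come from severing the junction. That is doubtful in overlapping sheets where nuclei lie beneath junctions, since nuclear hits are associated with outward movement that imitates tension. Here the nearest nucleus is at least 10 µm beyond the damage, so the standard derivation applies without further labelling.

Before cutting, the junction's tension T balances the pull of its surroundings. Afterwards, that pull increases the separation by x, against a drag coefficient η and an elastic stiffness k. Inertia is negligible, so

η dx/dt + kx = T.

Starting from x = 0, the solution is

x(t) = (T/k)(1 − exp(−t/τ)), where τ = η/k.

The ends therefore slow toward a plateau, and their initial speed is T/η. Fit each trace to A(1 − exp(−t/τ)) and calculate that speed as A/τ. Average within each independent culture. If drag is similar in both media, the ratio of their speeds estimates the ratio of their tensions.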